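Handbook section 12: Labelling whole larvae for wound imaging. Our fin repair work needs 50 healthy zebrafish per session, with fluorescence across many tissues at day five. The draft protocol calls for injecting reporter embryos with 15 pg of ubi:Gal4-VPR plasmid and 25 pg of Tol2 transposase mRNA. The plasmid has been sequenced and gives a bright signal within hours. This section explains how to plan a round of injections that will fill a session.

1. Replace the driver with QF-VPR and use a QUAS reporter. Expect the draft recipe to kill virtually everything by day five, whereas most embryos tolerate QF-VPR. Both carry VPR, which implicates Gal4's DNA-binding domain.
2. Pilot 1, 3, 7.5 and 15 pg with transposase, scoring health and fluorescence through day five. The evidence comes mainly from one laboratory, and excess QF-VPR is also toxic.
3. Divide 50 by the healthy, fluorescent fraction and add a margin. If that fraction approaches zero, change the driver or its expression, because rare survivors probably express little.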